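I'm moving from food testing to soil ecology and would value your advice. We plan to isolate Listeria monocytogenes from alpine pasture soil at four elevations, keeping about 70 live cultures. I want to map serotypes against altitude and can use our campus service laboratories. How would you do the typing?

The customary five-target PCR would mean trusting a marker key in a little-explored population, where other types may fit the same description. Neuroscientists find that a driver selective for Merkel touch cells in mouse skin can label mostly different cells in the mouth. I suspect that your soil could similarly supply false 1/2b calls, perhaps enough to invent an altitude trend.

In surface water, the "1/2b" pattern of prs plus LMOf2365_2059 alone also belongs to a 4b clone without LMOf2365_1900, and to 1/2a strains that lost lmo0737 and gained LMOf2365_2059. I don't know whether your pastures hold them, and repeated PCR can't tell you. Screen by PCR, then check each isolate with that pattern by core-genome comparison with serotyped references, or with full O and H antisera. Map only the confirmed assignments.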